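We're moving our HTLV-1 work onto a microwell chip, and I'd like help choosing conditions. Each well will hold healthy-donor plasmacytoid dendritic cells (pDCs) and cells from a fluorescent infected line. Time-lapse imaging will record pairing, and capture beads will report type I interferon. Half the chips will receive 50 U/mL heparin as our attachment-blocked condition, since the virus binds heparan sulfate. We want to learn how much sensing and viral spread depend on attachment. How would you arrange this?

Relabel that condition simply "heparin". In ordinary co-culture with an infected line, this dose increases both pDC conjugates and interferon, while transmission to reporter T cells does not detectably change. The cause isn't established. Calling it a block could reverse your interpretation.

Divide each donor's pDCs among vehicle, several heparin doses, and the envelope's receptor-binding domain (RBD), which reduces binding, interferon and transmission. Score pairing and bead signal separately. Neither measures spread, so run a reporter T-cell assay under the same treatments. Also give pDCs a TLR7 agonist with and without heparin, and suspect a direct effect on them if that response shifts.

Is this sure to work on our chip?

No. The increase apparently rests on one infected line, and your line or chip may behave differently. Run a conventional plate alongside, and confirm that RBD lowers the signal in both formats.

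Claim blocked spread only if the reporter signal falls, and blocked sensing only if interferon falls with the agonist response intact. Build the experiment around RBD as your inhibition control.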